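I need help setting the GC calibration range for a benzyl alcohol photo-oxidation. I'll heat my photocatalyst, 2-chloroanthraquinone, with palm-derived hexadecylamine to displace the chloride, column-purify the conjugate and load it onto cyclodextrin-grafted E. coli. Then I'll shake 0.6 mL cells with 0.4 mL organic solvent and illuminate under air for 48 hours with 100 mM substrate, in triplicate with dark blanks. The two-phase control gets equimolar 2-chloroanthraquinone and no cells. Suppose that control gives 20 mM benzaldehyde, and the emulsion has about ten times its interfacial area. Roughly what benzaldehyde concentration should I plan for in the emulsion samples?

Scaling your control by area would give 200 mM, which already exceeds the 100 mM substrate available, so it is tempting to calibrate for nearly complete conversion. Suppose you did, the control gave its 20 mM, the dark blanks were clean, and yet the emulsion peaks fell below your lowest standard. The step neither control examines is the conjugation, because your control contains a different chromophore.

2-Chloroanthraquinone oxidises alcohols through an n,π* triplet whose carbonyl oxygen abstracts a hydrogen atom, after which air regenerates the quinone. Displacing chloride with hexadecylamine gives a 2-alkylaminoanthraquinone, with a strong electron donor attached directly to the ring. Its lowest excited states have charge-transfer character, lose energy readily in hydrogen-bonding surroundings, and abstract hydrogen poorly. The conjugate should be orange or red and absorb more visible light while being a much worse catalyst. Any singlet oxygen it makes will do little to benzyl alcohol.

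Even if rate scaled fully with area, a tenfold loss of activity would cancel your gain, and this electronic change could easily cost more. The area benefit is itself doubtful, since the control's catalyst and substrate can already meet in the organic phase. The cells could also reduce some benzaldehyde back to alcohol. That is probably secondary in unfed, solvent-exposed cells, but it would push the result lower still.

I would plan for benzaldehyde well below the control's 20 mM, roughly a few millimolar at most and possibly near the dark blank. Calibrate from about 0.05 to 25 mM before dilution, with most standards below 5 mM and all concentrations referred to the same phase volume. Before coating cells, compare the free conjugate with equimolar 2-chloroanthraquinone in the same solvent under your lamp to establish the actual loss. If it is large, attach the chain through an electron-withdrawing link, such as an amide or ester of anthraquinone-2-carboxylic acid.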